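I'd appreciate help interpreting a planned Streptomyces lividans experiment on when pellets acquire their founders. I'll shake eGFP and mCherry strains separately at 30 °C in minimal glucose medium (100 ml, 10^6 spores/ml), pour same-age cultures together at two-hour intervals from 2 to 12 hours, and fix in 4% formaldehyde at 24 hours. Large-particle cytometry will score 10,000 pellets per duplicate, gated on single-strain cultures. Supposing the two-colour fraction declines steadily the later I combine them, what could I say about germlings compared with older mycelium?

A two-colour pellet must contain material from both cultures that joined after mixing. A decline with later mixing therefore means that progressively fewer pellets recruit founders of the other colour during the remaining incubation.

One alternative is that older cultures carry over compounds that inhibit aggregation. To explain the trend, these would have to reach active concentrations within 12 hours. At 10^6 spores/ml in minimal medium, much of that period is spent germinating and extending short hyphae, so biomass is low and changes in glucose, pH and waste products should be slight. A potent secreted inhibitor is conceivable, but nothing here points to one. Pouring same-age cultures together also preserves approximately the medium that each would have experienced anyway. This is an unlikely explanation and does not warrant changing the design.

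Later mixtures also have less time together, falling from 22 hours to 12. That could matter if joining were slow and continued at a constant rate, but the opportunity falls by less than half, and the hours removed are precisely the early ones under study. Twelve hours of shaking still gives ample opportunity for contact, so a fall to a small two-colour fraction would not be explained by duration alone.

Finally, germlings clump with their own colour before mixing, leaving fewer, larger particles that collide and withstand shear differently. This may contribute substantially, but it is part of how founder recruitment ends. It limits claims about surface adhesiveness without undermining the timing.

The supported conclusion is that pellets acquire their founders mainly early, around germination and young germling growth, and that older mycelium merges less readily under these conditions. The mixing times over which the two-colour fraction approaches the single-strain background would mark the closing of that window. The experiment would not identify whether surface changes or particle size and number close it.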